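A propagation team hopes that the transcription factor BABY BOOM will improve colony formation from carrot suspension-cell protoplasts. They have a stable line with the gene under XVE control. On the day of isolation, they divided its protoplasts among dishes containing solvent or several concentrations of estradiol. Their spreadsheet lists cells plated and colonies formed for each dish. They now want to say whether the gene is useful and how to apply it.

Counts like these arise as cells rebuild their walls and divide under the influence of all the BABY BOOM they make. That total includes native expression, any leakage from XVE, and whatever estradiol adds.

Question 1: Would a flat or falling dose response show that the gene is useless?

Answer: No. Leakage might already provide the best amount, with further expression adding nothing or overshooting. Every dish contains the construct, so a benefit shared by all of them is invisible.

Question 2: Which comparison would reveal that benefit?

Answer: The team should repeat the series with untransformed carrot cells handled identically, comparing colonies per plated cell between genotypes at each concentration, zero included. Testing only the genotype-by-dose interaction would miss a constant advantage. Transcript measurements and an independent line help distinguish leakage from insertion effects or cell quality.

Question 3: What else should they vary?

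Answer: They should add estradiol shortly before division begins in one set and at plating in another. The later addition can work better, although evidence is narrow and carrot needs its own check.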